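One gene inserted near a bacterium's replication origin can read as one and a half copies against a distant reference. Replication speeds borrowed from other species say that a slow grower should show almost no such excess. But its replication is probably slow too, leaving many chromosomes partly copied. Borrow a number, and you assume your system resembles the lender.

Try this one.

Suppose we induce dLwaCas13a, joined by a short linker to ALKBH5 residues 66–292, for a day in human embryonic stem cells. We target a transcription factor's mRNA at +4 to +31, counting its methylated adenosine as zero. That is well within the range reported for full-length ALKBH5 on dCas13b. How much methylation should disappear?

The lender this time is the dCas13b editor, and the loan is reach instead of speed. It reportedly acts over kilobases, so it flatters our construct, whose isolated domain may bind RNA more weakly. Expect little or no loss, and don't blame a dead enzyme.

You couldn't deduce that so small a gap matters. It is an observation, so far from one site: this editor works with overlapping guides and fails 3 nt away. Nobody knows how an enzyme that prefers single strands reaches a covered base. Nevertheless, cover it. Make your 28-nt spacer complementary to −14 through +13, check its uniqueness, compare another overlapping window, and expect partial removal from a successful guide.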